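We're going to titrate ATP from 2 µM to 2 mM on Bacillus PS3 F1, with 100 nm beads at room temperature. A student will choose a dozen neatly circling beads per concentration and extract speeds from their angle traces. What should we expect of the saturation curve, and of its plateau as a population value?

Notice that only flawless-looking examples will reach your curve. Whenever real cases can have blemishes, demanding perfection leaves a skewed remainder. Geneticists lose true deletions this way if they let a single misaligned sequencing read veto a call.

Your veto falls on blob-shaped tracks, which can account for most rotors. In F1 assays the neat circles can be the slower motors, so expect a convincing curve and a reasonable Km, but a plateau that may be low, by perhaps a fifth depending on the setup.

Have the student use directional spectra both to choose beads and to time them, as angle traces from blobs miss turns. Transform x + iy for every bead and subtract reverse from forward power. Keep beads that stand clear of a no-ATP control, and average their fitted peak frequencies at each concentration.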